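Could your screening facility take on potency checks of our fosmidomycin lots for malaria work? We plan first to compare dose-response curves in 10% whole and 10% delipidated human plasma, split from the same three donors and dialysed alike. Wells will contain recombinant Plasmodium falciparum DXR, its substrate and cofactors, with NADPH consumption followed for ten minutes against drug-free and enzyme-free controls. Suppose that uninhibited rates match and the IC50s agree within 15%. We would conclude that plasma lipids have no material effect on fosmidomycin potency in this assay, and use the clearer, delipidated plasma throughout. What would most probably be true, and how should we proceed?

Plasma shifts in potency are mainly a concern for lipophilic drugs, which partition into lipoproteins or compete with fatty acids for albumin. Fosmidomycin is a small, very polar phosphonate, charged at assay pH, with little plasma protein binding. I see no plausible reservoir for it in the lipids of 10% plasma. Its uptake matters greatly in infected red cells, but recombinant DXR is free in solution, so there is no membrane to cross.

Could the comparison conceal a real difference? Fosmidomycin binds the divalent metal in the active site, and delipidation might change metals, phosphate or residual anticoagulant. However, both preparations are dialysed alike and then receive the same cofactors, and matching uninhibited rates argue against a meaningful imbalance or harmful reagent carryover. Dialysis retains lipoproteins, so it would not erase the intended contrast. Splitting each donor's plasma also keeps donor differences out of the comparison.

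Next I consider the readout. Plasma absorbs and scatters at 340 nm and may consume some NADPH, but constant absorbance drops out of a rate, and the enzyme-free wells account for drift. Fosmidomycin can show slow onset inhibition, making a ten minute IC50 dependent on timing, yet that applies equally to both preparations and to every lot run by the same protocol. A difference within 15% is ordinary variation for an enzyme IC50, and the proposed conclusion is confined to this assay.

I am therefore confident that the agreement would mean what it appears to mean, namely that plasma lipids have no material effect on fosmidomycin potency under these conditions. The work suits a screening facility. I would run the comparison as planned and, given that result, use delipidated plasma for the lot checks throughout.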